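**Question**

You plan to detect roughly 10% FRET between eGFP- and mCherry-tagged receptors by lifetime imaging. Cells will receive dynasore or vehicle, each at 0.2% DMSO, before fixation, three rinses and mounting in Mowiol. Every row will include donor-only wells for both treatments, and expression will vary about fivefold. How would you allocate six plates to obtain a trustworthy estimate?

**Model answer**

Solvent effects need no extra plates, because DMSO is matched.

However, one arm contains an additional compound that could register in the measurement window. Such background is counted as signal in every replicate. In NMR of faecal extracts, a broad hump beneath a peak similarly inflates its area however often it is measured. Here the peak is eGFP's decay and the hump is fast drug emission, so six plates could give a precise but wrong estimate of dimerisation.

Dynasore's green and red fluorescence can withstand fixation, permeabilisation, borohydride and washing, pervading the mountant and lowering apparent lifetime from about 2.0 to 0.7 ns. Matched donor references cannot cancel a contribution that varies with expression.

I would spend the first plate on fully processed cell-free, untransfected and donor-only wells, with and without drug. Dividing drug-dependent counts in untransfected cells by total counts in expressing cells estimates the contamination. Unless this is far below 15%, enough to mimic the whole effect, I would substitute knockdown. The other five plates become independent repeats, each checked for falling acceptor anisotropy.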